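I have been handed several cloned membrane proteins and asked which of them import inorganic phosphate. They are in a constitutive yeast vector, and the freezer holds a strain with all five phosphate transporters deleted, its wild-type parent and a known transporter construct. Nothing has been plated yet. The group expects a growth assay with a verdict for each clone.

What would a blank spot mean? With phosphate as the only phosphorus source, it could mean no transport, or too little to support a whole cell. I need a second series containing 1 mM glycerol-3-phosphate (G3P), so that modest uptake can add to basal growth.

I will pour selective glucose plates at 0, 0.1, 1 and 10 mM phosphate, each with and without G3P, filtered in after cooling. Precultures also get 1 mM G3P. After washing and four hours without phosphorus, I will spot tenfold dilutions from an OD₆₀₀ of 0.5 beside the empty-vector, known-transporter and wild-type controls. At 28°C, supplemented plates need about three days and the rest up to six.

The empty vector will grow on G3P too, so only an advantage over it counts. If that advantage needs both G3P and phosphate, I will suspect weak transport. Rescue without G3P is stronger evidence. Experience with this supplement covers few proteins, so I will check liquid growth and cellular phosphorus, and use radiolabeled uptake for proof. No clone gets a negative verdict until I have read both series.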